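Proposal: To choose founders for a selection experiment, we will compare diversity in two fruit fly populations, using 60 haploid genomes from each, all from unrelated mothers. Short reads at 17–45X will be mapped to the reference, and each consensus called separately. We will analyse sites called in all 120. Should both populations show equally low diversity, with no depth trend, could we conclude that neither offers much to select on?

Review: Sampling siblings would be the usual objection, but the mothers are unrelated. My concern is that part of the sample is set aside before the whole is judged. When the thing being counted concentrates in that part, the remainder understates it. Surveys of deer hides, for instance, can miss a parasitic worm whose nodules stay on the carcass.

Your rejected sites are the carcass. Divergent reads map poorly, so variable sites fail most often, and each has 120 chances to fail. Both populations could look impoverished, and you might reject good founders.

Requiring complete calls can flatten a depth trend by discarding most real variation and favouring reference-like sequence. Please control depth through your choice of genomes. Plot distance to the reference against depth, and keep genomes beyond the point where it levels off, perhaps near 25X. Compare each pair over all sites called in both, including invariant ones. Use shallower genomes only against others of similar depth.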